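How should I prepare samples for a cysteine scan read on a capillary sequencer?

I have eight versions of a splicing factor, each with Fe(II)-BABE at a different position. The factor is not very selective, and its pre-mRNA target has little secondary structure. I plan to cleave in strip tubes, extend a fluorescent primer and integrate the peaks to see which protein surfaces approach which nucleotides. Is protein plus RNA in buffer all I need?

Try adding 9% splicing-competent nuclear extract before committing all eight variants. A capillary reports off-target cleavage as faithfully as a gel, and uncoated pre-mRNA invites plenty of it. Competition from extract proteins probably reduces that binding enough to outweigh their quenching of radicals.

For one variant, mix 0.1 µM snap-cooled RNA, binding buffer, extract, 1 mM ATP and 20 mM creatine phosphate. Aim for a tenfold protein excess by bracketing with 0.9 and 1.2 µM. Warm the strips to 30°C for 30–45 minutes and move them to ice. Once cold, treat for 10 minutes with 5 mM fresh ascorbic acid and 0.025% peroxide, then stop and clean up for extension.

Scale traces to invariant background peaks. Divide each area by the corresponding area from mock-conjugated cysteine-free protein in the same extract. Twofold or greater is a strong cut, whereas 1.2–2 calls for replication.

There is little evidence on how much you will gain, so duplicate the pilot without extract. Scan under whichever condition repeatedly gives larger ratios, and include a binding-site mutant to check specificity.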